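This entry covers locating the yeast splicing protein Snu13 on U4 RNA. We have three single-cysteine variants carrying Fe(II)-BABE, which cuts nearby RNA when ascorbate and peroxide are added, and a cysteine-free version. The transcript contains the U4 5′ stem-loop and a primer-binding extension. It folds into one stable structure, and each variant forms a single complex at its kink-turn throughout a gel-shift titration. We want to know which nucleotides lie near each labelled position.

The RNA has a stable fold with one specific binding site, so probe it with purified components.

Trouble arises when a protein with loose specificity meets a largely unstructured RNA, such as a pre-mRNA, and cuts from many weak sites. There, about 9% nuclear extract with roughly tenfold excess conjugate over RNA can clarify the pattern, probably because extract proteins cover those sites. Here they would have little to suppress, and the extract would bring radical scavengers.

1. Refold the RNA as for the gel shifts, and use it at 0.1 µM in the same buffer, leaving out glycerol and thiols. This preserves the fold while limiting scavenging.
2. Add each conjugate at the lowest concentration that shifts nearly all of this amount of RNA. Further protein adds little occupancy.
3. Prepare a parallel reaction with mock-conjugated cysteine-free protein. It reveals bands that do not come from the intended tether.
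4. Incubate for 30 minutes at 30°C to allow binding, then chill for 5–10 minutes.
5. Add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and leave for 10 minutes on ice. The radicals are short-lived, so they cut near the iron.
6. Add one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Glycerol quenches radicals, and SDS disrupts the complex.
7. Recover the RNA and run primer extensions beside a sequencing ladder to locate the cuts.
8. Normalize lanes to invariant background bands to correct for loading, then divide each band by its control. Score ratios of at least 2 as strong and 1.2–2 as weak. Repeat weak cuts, because they vary.
9. Confirm that disrupting the kink-turn removes the cuts, which ties them to specific binding.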